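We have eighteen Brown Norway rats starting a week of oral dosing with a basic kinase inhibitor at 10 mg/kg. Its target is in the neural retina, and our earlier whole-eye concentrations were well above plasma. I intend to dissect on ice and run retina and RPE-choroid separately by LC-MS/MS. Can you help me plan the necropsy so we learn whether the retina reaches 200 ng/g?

Your biggest improvement is to fix the eyes briefly. Fresh retina retains pigment, where your inhibitor may accumulate. Measured/true equals 1 + f(R − 1), with f the contaminating mass fraction and R the RPE-choroid/retina concentration ratio. If f were 0.01 and R were 200, a true 80 ng/g would read about 240.

1. Collect aqueous and vitreous before enucleation to avoid collapsing the globe.
2. Immerse the trimmed eye in 2 mL of 10% neutral buffered formalin at room temperature for 90 minutes. Less leaves it soft, and more makes it brittle.
3. Blot, remove the anterior segment, quarter the cup and clear the vitreous.
4. Detach the retina, pick off dark flecks, and discard badly contaminated pieces. Peel off the RPE-choroid and weigh both.

Beforehand, verify separation histologically and choose a solvent that releases your compound from melanin, trying ethanol:water (4:1) with 100 mM ammonium hydroxide. Fixation losses should be modest, but experience is narrow and formaldehyde reacts with some drugs. Compare unseparated posterior cups from fixed and fresh fellow eyes, recognizing that this misses shifts between layers.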